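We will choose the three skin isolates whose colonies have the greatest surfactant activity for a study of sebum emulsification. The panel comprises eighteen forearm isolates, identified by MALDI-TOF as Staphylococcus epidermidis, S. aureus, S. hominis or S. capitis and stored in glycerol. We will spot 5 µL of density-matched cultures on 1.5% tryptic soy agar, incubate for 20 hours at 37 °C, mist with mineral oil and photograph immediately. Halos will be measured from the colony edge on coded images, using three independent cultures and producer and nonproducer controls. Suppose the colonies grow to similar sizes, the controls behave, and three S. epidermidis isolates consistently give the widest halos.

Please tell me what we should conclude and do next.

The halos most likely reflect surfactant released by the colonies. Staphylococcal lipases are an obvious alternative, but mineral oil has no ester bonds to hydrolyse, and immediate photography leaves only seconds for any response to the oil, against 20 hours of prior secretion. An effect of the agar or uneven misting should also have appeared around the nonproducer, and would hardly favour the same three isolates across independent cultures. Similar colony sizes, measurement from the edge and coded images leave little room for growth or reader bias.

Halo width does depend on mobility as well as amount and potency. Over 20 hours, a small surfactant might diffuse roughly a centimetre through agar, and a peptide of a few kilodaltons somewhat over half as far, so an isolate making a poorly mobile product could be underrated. The ranking is therefore safe only if the products travel about equally well, and I should ask whether this panel gives grounds to assume so. It spans four species, whose peptide mixtures probably differ. Even peptides of equal mass can vary greatly in solubility, aggregation and sticking to cells. A colony could hold plenty of potent surfactant and show a narrow halo every time, with both controls behaving perfectly. I cannot tell from these plates whether that changes the top three.

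The S. epidermidis isolates should remain provisional choices, shown so far only to send surfactant farthest. Next, measure activity in a way that needs no movement across agar. Suspend unsprayed colonies from three independent cultures in water at matched density, and compare the diameters of equal drops on Parafilm beside water and your existing controls. Include all eighteen isolates, since any overlooked candidate will be among the smaller halos. Take the three whose extracts spread most into the sebum study, keeping halo width as a separate result.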